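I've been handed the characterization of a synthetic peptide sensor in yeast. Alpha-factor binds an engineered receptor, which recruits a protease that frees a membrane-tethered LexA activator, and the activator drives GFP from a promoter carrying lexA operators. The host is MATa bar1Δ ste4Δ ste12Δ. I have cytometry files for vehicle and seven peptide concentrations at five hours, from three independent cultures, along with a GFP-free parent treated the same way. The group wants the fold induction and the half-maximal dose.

Fluorescence per cell reflects both the promoter's activity and anything that changes how much protein a cell accumulates overall. With alpha-factor, that usually matters, because signaling through the mating pathway can lift reporters about three- to fourfold in sensitized strains regardless of promoter. Deleting FAR1 doesn't prevent it. In a responsive host, I would divide by side scatter and compare with constitutive promoters before calling anything induction.

That general rise requires Ste12, however, and this host has none. It also lacks Ste4, so the receptor can't pass a signal to the native cascade or trigger shmooing. Here the peptide is just the ligand for a synthetic circuit, and the ordinary ratio of treated to untreated cells answers the question.

I'll start by excluding debris and clumps, using the same gates for all files, and checking that the brightest samples are within the detector's range. Then I'll take each sample's median GFP on a linear scale, after looking at the histograms to be sure that a median describes them fairly.

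From each median, I'll subtract that of the GFP-free parent at the same dose to get F. For each culture, fold induction is F(peptide)/F(vehicle). The denominator deserves the most care, because a tight promoter may sit barely above autofluorescence, and a small error there would swing the whole ratio. If that happens, I'll give the background-subtracted signals and say that the fold change is poorly determined.

Next, I'll fit a sigmoidal dose-response curve to each culture and read off its half-maximal concentration, provided that the top doses reach a plateau. I'll summarize both quantities across the three cultures, since those are my independent replicates.

The group will get the curves, the fold induction and the half-maximal dose, each with its spread. I don't need to build any additional strains.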